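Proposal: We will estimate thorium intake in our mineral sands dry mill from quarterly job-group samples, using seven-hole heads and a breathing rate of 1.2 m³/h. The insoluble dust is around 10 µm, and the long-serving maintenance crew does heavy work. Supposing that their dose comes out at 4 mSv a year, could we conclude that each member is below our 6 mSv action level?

Review: The claim concerns individuals, but the evidence would be an average of their surroundings. Such proxies can be consistent and still biased, since every value rests on the same assumptions. Here, missed coarse particles and harder breathing would both push the estimate down, so someone above 6 mSv could be cleared.

You would need to check this crew by bioassay first. In mineral sands it can imply three to four times the air-based intake, probably partly through such errors, though that is no correction factor. Confirm detectability, collect repeated 24-hour urines for ICP-MS, and subtract the background in unexposed controls. Compare the modelled intakes with air estimates covering the same years. Also validate the sampler at 10 µm, use 1.7 m³/h for heavy tasks, and sample crew members individually.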